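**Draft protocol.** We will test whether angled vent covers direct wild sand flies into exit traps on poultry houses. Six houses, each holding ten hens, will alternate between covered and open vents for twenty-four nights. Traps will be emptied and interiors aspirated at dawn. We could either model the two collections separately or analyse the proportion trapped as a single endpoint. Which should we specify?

**Comments.** The proportion rests on a total that the treatment could alter. When a benchmark sinks, whatever is measured against it seems to rise. Mutant B cells, for instance, can look unusually prolific partly because they suppress the normal cells used for comparison in the same mouse.

Your benchmark includes flies resting indoors, and the vents are entrances as well as exits. If covers admit fewer flies, you might credit them with diversion when they only reduce the indoor catch. In mosquito huts, eave baffles can add about twenty points to a trap's share without increasing its catch. Even there results are mixed, and for sand flies this is only a suspicion to test.

Specify separate models, because the counts must settle what changed before you explain it.

1. Record trap, interior and total counts for every house-night.
2. Estimate covered-to-open ratios for each, with confidence intervals, allowing for house and date.
3. Call diversion plausible if trap catches rise and the total holds or grows.
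4. If trap catches are flat or lower and interior catches fall, report no demonstrated gain in capture, with restricted entry as one possible explanation.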